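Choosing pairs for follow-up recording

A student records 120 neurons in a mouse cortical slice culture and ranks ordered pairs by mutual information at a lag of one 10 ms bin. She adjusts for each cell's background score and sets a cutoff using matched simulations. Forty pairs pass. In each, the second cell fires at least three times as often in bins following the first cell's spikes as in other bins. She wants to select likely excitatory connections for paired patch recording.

A hasty shortlist can mistake predictable silence for excitation. Mutual information and transfer entropy respond to both, so anticorrelated pairs, most of them unconnected, can occupy the top ranks even in an excitatory population. When that happens, one keeps only pairs with positive lagged correlation before setting the cutoff.

Here, however, every selected target fires more often after its source spikes. That is exactly the condition for n11·n00 − n10·n01 to be positive, where n counts the combinations of source state and subsequent target state. A sign filter would remove none of the forty, and no negative pairs are crowding the list. Nor is any pair being rejected for its sign, the step at which precise timing and varied delays would call for first finding correlation peaks with roughly 1 ms bins.

The student should use her ranking as it stands, beginning with the highest-scoring accessible pairs. She evokes spikes in each proposed source and looks for a consistent, short-latency excitatory response in its target. Shared input can also produce positive correlation, so those recordings decide which candidates are synapses.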